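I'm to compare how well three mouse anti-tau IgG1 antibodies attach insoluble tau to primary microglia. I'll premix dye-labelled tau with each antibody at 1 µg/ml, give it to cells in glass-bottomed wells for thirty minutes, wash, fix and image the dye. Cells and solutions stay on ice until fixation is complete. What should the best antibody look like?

A secondary antibody picking up my mouse IgG would be the usual worry, but the tau carries its own dye.

I am, though, judging arrival from what is present at one moment, which fails when material also moves or disappears unequally. Surface staining for a fat transporter can rank macrophages backwards for uptake, possibly because some bring hidden stores out when warm. Likewise, warm microglia fed tau for hours can be dimmer with an effective antibody, probably because Fcγ receptor engagement speeds digestion.

That requires internalisation and working lysosomes, however, and ice effectively stops both. My signal is bound tau, and binding is what I was asked about. I expect the best antibody to give the brightest cells, and I'll rank by fluorescence per cell as usual.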